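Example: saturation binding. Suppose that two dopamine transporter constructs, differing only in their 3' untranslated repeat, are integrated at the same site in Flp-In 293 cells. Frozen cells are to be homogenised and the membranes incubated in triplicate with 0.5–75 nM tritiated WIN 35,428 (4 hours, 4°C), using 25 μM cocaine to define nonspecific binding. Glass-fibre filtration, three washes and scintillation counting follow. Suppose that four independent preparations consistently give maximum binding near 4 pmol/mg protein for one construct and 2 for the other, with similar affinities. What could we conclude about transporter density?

The obvious reading is that one construct yields about twice as much transporter per milligram of membrane protein. Maximum binding measures the number of sites, and similar affinities are expected because the protein sequence is identical.

That reading could fail if the host cells supplied many cocaine-displaceable sites of their own, since these would count as specific binding. They would need to approach picomoles per milligram and hold the ligand tightly enough to survive washing. However, 293 cells have no appreciable endogenous dopamine transporter or related monoamine transporters, which is why they are routine hosts for this assay. Both lines also share the same parent, so any small background would add equally to each. Subtracting even a hypothetical 0.2 pmol/mg would leave 3.8 against 1.8, slightly widening the ratio.

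The straightforward conclusion holds. Across four independent preparations, the density of binding-competent transporter in total membranes is about 4 versus 2 pmol/mg. With the integration site matched, this twofold difference can be attributed to the 3' untranslated repeat.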